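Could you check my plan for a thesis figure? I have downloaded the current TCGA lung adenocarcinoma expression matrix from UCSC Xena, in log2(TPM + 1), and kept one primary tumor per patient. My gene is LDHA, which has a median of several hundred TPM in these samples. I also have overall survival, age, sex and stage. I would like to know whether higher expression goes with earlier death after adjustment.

At several hundred TPM, LDHA is supported by plenty of reads. For genes around 1 TPM or less, annotation and read assignment can reorder patients enough to change a survival conclusion, so those need identical models fitted to two separate quantifications. Your gene is far from that range, so go ahead with the current release. Standardize the values as z = (x − mean)/SD without logging again. Fit a Cox model with z, age, sex and stage, check proportional hazards, and report the hazard ratio per standard deviation with its 95% interval.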